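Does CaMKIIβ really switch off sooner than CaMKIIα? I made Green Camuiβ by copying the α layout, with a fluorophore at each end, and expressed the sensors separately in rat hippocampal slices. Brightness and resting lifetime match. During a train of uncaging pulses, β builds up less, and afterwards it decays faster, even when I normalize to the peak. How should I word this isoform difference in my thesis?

Best answer: For now, call it a difference between sensors and name assembly as a possible cause. CaMKII stays active because adjacent subunits phosphorylate one another, so a poorly assembled sensor should accumulate less signal and lose it sooner. Matching brightness cannot exclude that, and normalization cannot repair it. The doubly tagged β design appears to assemble incompletely in cell-line lysate, though native subunits might partly rescue it in neurons.

The key check is fluorescence-detection size-exclusion chromatography. Express each sensor and its singly tagged counterpart separately in HEK293 cells for two days. Sonicate in buffered saline, ultracentrifuge, and run the supernatants on Superose 6, exciting at 475 nm and detecting at 507 nm. Compare the peak area near the reference with the area eluting later, and rule out cleavage on a denaturing gel.

If β has excess small species, alter the linkers, move a tag or add untagged subunits, then repeat both sizing and uncaging. A gap that closes as assembly recovers points to an artefact. One that persists may be real isoform biology.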